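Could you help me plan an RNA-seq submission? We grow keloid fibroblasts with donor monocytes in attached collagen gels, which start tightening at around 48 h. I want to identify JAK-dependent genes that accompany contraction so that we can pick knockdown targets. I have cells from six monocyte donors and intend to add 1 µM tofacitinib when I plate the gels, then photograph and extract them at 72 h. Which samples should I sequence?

Most people would sequence those treated gels against vehicle. However, tofacitinib supplied at plating can leave contraction untouched, so that contrast could miss the genes you want. Withholding it for the first day can instead produce a nearly complete block. Settle the schedule before paying for libraries.

For each donor, set up triplicates receiving vehicle, drug at 0 h, or drug only at 24 h, with matched solvent additions. Spike the late dose into the medium already present to retain secreted cytokines, and make sure the controls have not begun tightening. At 72 h, photograph the gels, preserve them for RNA and calculate 100 × (uncontracted area − final area) / uncontracted area. Compare donor means in pairs.

If delayed treatment blocks contraction, make delayed versus vehicle your main sequencing contrast, with donor in the model. Early-treated gels that still contract help flag drug responses that are insufficient to stop it. If neither schedule works, examine phospho-STAT3 in spare gels and shift the addition time. The evidence for 24 h is narrow, and keloid cells may differ.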